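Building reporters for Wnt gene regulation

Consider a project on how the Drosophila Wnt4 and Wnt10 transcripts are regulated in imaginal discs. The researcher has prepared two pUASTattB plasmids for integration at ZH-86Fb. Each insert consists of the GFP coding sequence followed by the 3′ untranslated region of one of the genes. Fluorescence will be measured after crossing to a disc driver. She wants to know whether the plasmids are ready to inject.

They can be injected as they are. An insulated backbone is advisable when a construct encodes an active, untagged Wnt, which can kill injected flies without Gal4, probably through promoter leak, although laboratories' outcomes vary. These inserts encode only GFP, so background transcription cannot produce any Wnt protein.

She should keep pUASTattB, inject about 200 to 300 embryos per plasmid, and check survival in the routine way. She can then cross the adults, select transformants and establish stocks. If survival is normal but founders are scarce, another batch is the right response.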